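My reading keeps returning to one problem: a procedure can create the forms it later reports.

An oxygenase that makes a peroxide ring can appear to make a different compound of equal mass when its assay contains surplus iron. The iron probably opens the ring and starts a rearrangement.

Similarly, PCR of the plant gene bZIP60 can yield a spliced-size product from purely unspliced template, probably through miscopying at a double hairpin. Repetition reproduces the false peak. These cases share a pattern, though not a mechanism.

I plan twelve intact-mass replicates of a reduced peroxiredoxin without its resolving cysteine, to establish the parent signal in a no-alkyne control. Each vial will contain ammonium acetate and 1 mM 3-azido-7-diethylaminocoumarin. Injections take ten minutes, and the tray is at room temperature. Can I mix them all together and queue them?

Queuing gives a susceptible molecule unequal exposure to an additive, and unintended products can accumulate while it waits. My azide corresponds to the iron, and my thiol to the peroxide. Later vials may show less parent, which I would blame on instrument drift. As with PCR, averaging won't help.

Millimolar azidocoumarin can modify this thiol within an hour, even without copper or alkyne. I will first run a time course at 1 mM, tracking the sulfenamide at +230.27 Da (azide minus N₂) and sulfur loss at −32.06 Da. Then I will stagger mixing to equalise exposure, and take the unmodified baseline from vehicle-only vials.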